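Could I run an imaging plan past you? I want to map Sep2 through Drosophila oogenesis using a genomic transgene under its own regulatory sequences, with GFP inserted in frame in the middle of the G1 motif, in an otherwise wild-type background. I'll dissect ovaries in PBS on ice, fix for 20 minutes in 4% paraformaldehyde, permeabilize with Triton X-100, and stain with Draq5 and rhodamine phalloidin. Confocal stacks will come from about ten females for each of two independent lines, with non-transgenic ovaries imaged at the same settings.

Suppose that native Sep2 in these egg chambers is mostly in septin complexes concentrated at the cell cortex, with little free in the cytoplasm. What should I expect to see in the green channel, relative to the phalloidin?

The green channel reports where the fusion goes, so I first need to ask whether it can go where native Sep2 does. Septins often tolerate GFP at a terminus, but the G1 motif is the P-loop, the short GxxxxGK(S/T) sequence that cradles the phosphates of the bound nucleotide. Inserting roughly 240 residues into its middle will almost certainly destroy GTP binding and may disrupt folding of the whole G domain.

Could it still be carried to the cortex by its partners? Sep2 joins Sep1 and Pnut through interfaces built from that domain, and bound nucleotide helps form one of them. The fusion would have to assemble despite that damage, while competing with normal Sep2 from two endogenous copies. I think that is very unlikely. The native protein will also keep the ovaries looking healthy, hiding the defect. Both lines would share the problem and agree with each other, and the non-transgenic control only establishes autofluorescence.

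I also wonder about dissecting on ice, but brief chilling mainly threatens microtubules, and I wouldn't expect it to strip septins from the cortex before fixation.

So I expect mostly diffuse cytoplasmic green, with little or no enrichment along the sharp cortical outlines marked by phalloidin. It may be faint if the fusion is degraded, or include puncta if it aggregates. Native Sep2 would still be at the cortex, unseen, so these images would give a misleading map.

I'd rebuild the transgene with GFP at a terminus, probably the C terminus with a flexible linker, keeping the native regulatory sequences. I'd then check that it rescues a Sep2 mutant and matches Sep2 or Pnut antibody staining. With a functional fusion, I'd expect a green cortical rim largely overlapping cortical actin, over a dim cytoplasm.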